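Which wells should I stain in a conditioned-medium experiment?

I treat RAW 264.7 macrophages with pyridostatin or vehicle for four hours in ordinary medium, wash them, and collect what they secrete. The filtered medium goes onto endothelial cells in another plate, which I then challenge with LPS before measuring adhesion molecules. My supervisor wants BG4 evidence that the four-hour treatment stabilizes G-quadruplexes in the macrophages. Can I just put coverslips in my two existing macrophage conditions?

Most people would start by staining those two conditions, and for your experiment that is the right choice.

The time to depart from your assay layout is when the macrophages themselves get LPS, either ahead of pyridostatin or mixed with it. Their BG4 signal can then stay at baseline despite an active compound, and you need extra wells without the stimulus. Your LPS goes only onto endothelial cells in a different plate. The cells you will stain never encounter it.

So fix the coverslips when the four hours are up, process them side by side, and photograph them at one exposure. Quantify BG4 nucleus by nucleus, average each condition, and express the pyridostatin average as a multiple of the vehicle average. Do this with three separately prepared cultures. A fold change that reliably exceeds one is the evidence your supervisor wants.

Keep the claim to stabilization in the macrophages at that dose. The images cannot tell you whether quadruplexes account for anything the conditioned medium does to the endothelium.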